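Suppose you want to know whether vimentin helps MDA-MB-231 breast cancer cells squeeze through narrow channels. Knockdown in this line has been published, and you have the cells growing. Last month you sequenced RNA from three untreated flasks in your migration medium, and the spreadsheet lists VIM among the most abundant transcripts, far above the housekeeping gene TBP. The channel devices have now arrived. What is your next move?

Ask what evidence you have that there is something to silence. A familiar line and a published knockdown can lead you to cells in which the transcript is almost missing. Relative qPCR may conceal this, because it sets even the faintest control to one. When abundance is unknown, you therefore consult untreated samples from unrelated sequencing studies, and reconsider the line if the gene keeps falling below about one part per million.

Here, you have measured abundance in your own stock, in the assay medium, and vimentin is plentiful. Other laboratories' tables would not change that conclusion. Your next move is to order the siRNAs.

Use at least two independent ones and a non-targeting control. Follow vimentin by western blot over several days, since an abundant structural protein can take time to clear, and load the channels once it has dropped. Compare passage times between the groups. If both siRNAs give the same change, restore vimentin with an siRNA-resistant construct and check that the change reverses.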